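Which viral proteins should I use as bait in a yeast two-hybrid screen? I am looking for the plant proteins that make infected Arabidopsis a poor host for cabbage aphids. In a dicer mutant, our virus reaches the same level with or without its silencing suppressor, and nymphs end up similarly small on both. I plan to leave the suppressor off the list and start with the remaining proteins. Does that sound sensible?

Keep it for now. The dicer background could make one infection toxic and the other merely unpalatable, hiding a suppressor effect behind equal weights. Test both viruses and mocks in mutant and wild-type plants. Measure phloem ingestion with electrical penetration graphs, then growth rate after moving nymphs onto healthy wild type, always against matching mocks. Deterred aphids ingest less and rebound, while apparently poisoned ones ingest at least as much and keep lagging. Other outcomes settle nothing. Lower the suppressor's priority if the deletion virus reproduces the mechanism of intact virus in wild type.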